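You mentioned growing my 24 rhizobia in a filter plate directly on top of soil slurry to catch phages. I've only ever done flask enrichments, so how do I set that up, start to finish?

Grow each strain in TY at 28 °C until turbid. Mix fresh soil, ideally from around host legumes, about 1:5 with sterile water in a tray.

Take a sterile, hydrophilic 0.2 µm filter plate and gently remove any underdrain. Add 180 µL TY and 20 µL culture per well, with three wells per strain and some broth-only controls. Seal every well with adhesive PCR film, keeping pressure off the membranes. Loosely lidded wells can lose liquid and yield less phage, and even aerobic hosts generally need no vent. Support the sealed plate so that every membrane touches the slurry without bubbles, letting phages diffuse in. Incubate in a closed, humid box at 25 to 28 °C for three days, shaking gently.

Transfer the cultures to a fresh filter plate and spin into a sterile receiver. Spot 5 µL on each strain's soft-agar lawn and read after one to three days. Dilute positives to single plaques, purify three times, and re-enrich negatives once.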